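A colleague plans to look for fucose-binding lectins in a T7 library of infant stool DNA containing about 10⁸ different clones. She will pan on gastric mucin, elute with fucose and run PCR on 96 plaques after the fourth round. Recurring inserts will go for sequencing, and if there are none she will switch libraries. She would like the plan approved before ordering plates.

Extend the selection to at least six rounds, and keep the library even if round four is negative. On mucin, a fucose-binding clone starting at one in 10⁸ needs six or more rounds to approach 10%. If enrichment were steady, it would be around one in 2,000 at best after four, and 96 plaques would very likely miss it. Other lectins' rates aren't established, so first spike a known binder into insertless phage at several ratios, including that rarity, and follow it by plaque PCR each round. Order plates for eight rounds, or more if the control requires it.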